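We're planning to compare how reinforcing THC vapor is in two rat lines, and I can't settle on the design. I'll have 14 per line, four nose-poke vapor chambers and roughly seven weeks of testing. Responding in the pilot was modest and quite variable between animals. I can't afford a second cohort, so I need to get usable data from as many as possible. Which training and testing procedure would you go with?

I'd train everyone on a low fixed ratio for a set period, then run a short demand curve and a vehicle comparison within subjects. With modest responding, progressive ratio breakpoints tend to bunch near the floor, whereas a demand curve uses several sessions from each rat.

Four chambers means seven one-hour runs daily, so balance the lines across chambers and run times, in the dark phase where possible. Assuming testing at least six days a week, I'd use this schedule:

- In weeks 1 to 3, habituate for two sessions, then run FR1 with a cue light and an inactive port. Keep the pilot's concentration and puff if they gave measurable exposure. Otherwise, start around 200 mg/mL with a puff of a few seconds and a 60-second timeout.
- In weeks 4 and 5, run FR1, 2, 3, 5, 8 and 12 for two sessions each.
- In week 6, restore the FR1 baseline, then substitute vehicle with the same cues.
- In week 7, finish about six vehicle sessions and return to THC. This comparison matters because rats also respond for cues and vapor alone.

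Don't require an acquisition criterion to advance. Dropping low responders costs power and could remove the very line difference you're looking for. Rats that earn plenty while poking both ports at FR1 may also start discriminating once deliveries cost more. That's uncertain for vapor, so check port preference at each ratio before calling any a nonacquirer. Exclude only for illness or equipment failure, and keep the zeros.

Make deliveries across ratios your primary outcome, using a negative binomial mixed model with line, ratio and their interaction, and rat as a random effect. Demand intensity and elasticity can be secondary, since individual fits will be poor in low responders. Fourteen per line will reliably detect only a large difference, roughly 1.1 standard deviations.

If most rats earn only a handful of deliveries by week 3, skip the demand curve and compare vehicle and two or three concentrations at FR1, in counterbalanced blocks. Either way, measure plasma THC after one identical passive exposure at the end, so that differing exposure isn't mistaken for differing reinforcement.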